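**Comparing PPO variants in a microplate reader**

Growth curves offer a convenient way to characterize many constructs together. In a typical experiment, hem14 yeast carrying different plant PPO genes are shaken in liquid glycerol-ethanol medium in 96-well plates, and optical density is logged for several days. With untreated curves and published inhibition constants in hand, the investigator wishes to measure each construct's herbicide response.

Establish the medium pH and concentration range for each inhibitor independently, using the wild-type construct, before loading any variants. A common master mix is tempting, but acidic medium favors saflufenacil at the expense of carfentrazone. A compromise also has a cost, since pH 5 leaves about one-fifth as much uncharged saflufenacil, the form thought to enter cells, as pH 3. Dilutions centered on the enzyme IC50 may miss the response entirely, as intact yeast can require several hundredfold more.

Lay out twofold series in media buffered to pH 3 and pH 6. Center saflufenacil on 500 µM, anticipating better inhibition at pH 3, and carfentrazone on 100 µM, anticipating it at pH 6. These values derive from limited work on agar and need confirming in broth with the intended inoculum. Include solvent controls at each pH, and cell-free wells to reveal precipitation. Adopt the condition that nearly flattens the wild-type curve, then express each variant's growth relative to its corresponding control.

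When no condition suppresses wild type, as can happen with the potent inhibitor fomesafen, rising curves carry no information about resistance. Assay the enzyme directly instead.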